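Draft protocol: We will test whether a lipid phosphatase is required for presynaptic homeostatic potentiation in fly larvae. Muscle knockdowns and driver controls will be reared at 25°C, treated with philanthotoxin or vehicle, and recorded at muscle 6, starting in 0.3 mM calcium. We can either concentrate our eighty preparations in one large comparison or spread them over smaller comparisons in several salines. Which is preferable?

Comments: The large comparison stakes everything on one environment. When candidates differ in the conditions they tolerate, that underrates whichever is less suited, and replication only makes the bias more precise. Chemists meet this when a solvent chosen to dissolve one photocatalyst speeds the decomposition of its rival.

Here the potentially unequal burden is low calcium. Some muscle knockdowns lose all potentiation at 0.3 mM, despite normal baseline transmission, yet compensate at physiological calcium. The reason is unknown and not every mutant recovers, but the first design could wrongly label this phosphatase indispensable. Take the second, as follows.

1. Test both genotypes, with and without toxin, at 0.3 and 1.5 mM calcium, using constant magnesium and two-electrode voltage clamp.
2. Divide mean evoked by mean miniature amplitude, and compare this quantal content with that of matching untreated muscles.
3. Reserve preparations for toxin at 0.3 mM followed by immediate recording at 1.5 mM. Full compensation supports intact induction.
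4. Call the gene required across this range only if the knockdown fails throughout while controls compensate.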